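Density separation is meant to reveal how much soil carbon is bound to minerals. The minerals sink in a heavy salt solution and are usually rinsed afterwards. Rinsing also removes carbon, probably through dispersal and dissolution, and the size of the loss varies between soils.

A clearing spin is meant to rid a worm homogenate of debris. Without detergent, it also removes membrane-bound protein, to an extent that can depend on genotype, and loading controls don't correct this. Both steps create group differences by discarding unequal shares of the target.

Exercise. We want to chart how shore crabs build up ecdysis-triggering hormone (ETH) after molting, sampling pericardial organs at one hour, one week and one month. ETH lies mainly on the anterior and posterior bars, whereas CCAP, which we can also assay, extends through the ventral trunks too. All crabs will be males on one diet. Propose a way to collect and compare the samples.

Solution. Dissection is another preparatory step whose losses may track the groups. Bars left in the animal are equivalent to the rinse water or pellet, and time since molting to soil type or genotype. The earliest organs are almost transparent and very fragile. As later ones become easier to remove, improving recovery could draw a convincing curve of hormone accumulation even if stores were constant.

Missing the ETH-rich regions can lower the yield by about 95%. Dividing by CCAP won't repair this, because CCAP remains abundant in the trunks, where ETH is nearly absent. Only a marker with the same distribution could follow the loss.

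Dissect deliberately around both bars, beside the branchiocardiac veins, and record their condition before extraction. Assay complete organs individually. Plot ETH per intact organ, and list the number excluded at each time.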